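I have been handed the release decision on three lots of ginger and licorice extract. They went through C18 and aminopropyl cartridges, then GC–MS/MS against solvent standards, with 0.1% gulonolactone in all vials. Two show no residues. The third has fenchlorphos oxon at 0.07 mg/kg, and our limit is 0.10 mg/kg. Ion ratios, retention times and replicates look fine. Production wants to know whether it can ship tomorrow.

I cannot pass that 0.07 yet. I would expect an oxon to read high in matrix, but fenchlorphos oxon and paraoxon-methyl can read about half their true level in this arrangement, with identity and precision checks intact. Gulonolactone combined with matrix may be responsible, so having it in every vial guarantees nothing.

Provisional doubling gives 0.14 mg/kg, so I will hold the third lot. The evidence for that factor is narrow, and I need my own recovery data, which will also show whether I can trust the two negatives.

I will prepare solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) at equivalent levels bracketing 0.10 mg/kg, in triplicate, with and without protectant, and subtract unspiked responses. Low B/A points to the measurement, while low C/B points to the preparation. I need C/A of 70–120% and an RSD no greater than 20%.

If the oxon passes only without protectant, I will inject it separately that way, keeping gulonolactone for compounds it helps. An independent spike at the limit must pass before I requantify.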